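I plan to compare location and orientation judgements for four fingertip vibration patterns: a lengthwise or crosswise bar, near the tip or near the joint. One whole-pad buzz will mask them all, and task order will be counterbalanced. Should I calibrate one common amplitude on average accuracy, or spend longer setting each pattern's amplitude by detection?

Practice is the usual worry, but your counterbalancing covers it. I'm more interested in the single setting applied to unlike cases, because it lets an incidental difference into the score. In dopamine brain scans, averaging a fixed number of the brightest voxels after resizing makes small-headed people read high, since only their brightest core gets sampled.

Your incidental difference could be skin sensitivity. If both bars near the joint are masked more easily, feeling nothing suggests "joint" but says nothing about orientation. Location would then look better processed than it is. That's only a suspicion for touch, but your second option tests it.

Take that option, because a common mask needn't make the tasks comparable. Run present/absent trials, half containing only the buzz, and calculate d′ per pattern and participant. Adjust amplitudes until detection is similar at intermediate delays, retest, and hold them fixed across both judgements.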